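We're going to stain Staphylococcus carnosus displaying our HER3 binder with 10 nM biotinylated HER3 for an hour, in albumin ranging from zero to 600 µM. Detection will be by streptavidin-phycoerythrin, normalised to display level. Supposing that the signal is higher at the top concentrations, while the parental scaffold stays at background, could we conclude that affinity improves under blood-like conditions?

You would be treating the most concentrated protein in the tube as a spectator. Background ingredients exert small influences that become large in bulk. In mass spectrometry, even the routine ammonium acetate buffer can open up a disordered protein by screening the attraction between its oppositely charged ends.

Your bulk ingredient is albumin, which can brighten even unrelated binders of a target while leaving non-binders dark. Crowding or reduced loss of target to plastic might explain it, though neither is tested and the evidence covers one target. You could thus get exactly that result with nothing special about your protein.

Carry an unrelated HER3 binder with no albumin affinity through the entire series. If it rises too, report only retained binding. To claim tighter binding, titrate HER3 with and without albumin and fit the plateaus separately, or measure kinetics independently.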